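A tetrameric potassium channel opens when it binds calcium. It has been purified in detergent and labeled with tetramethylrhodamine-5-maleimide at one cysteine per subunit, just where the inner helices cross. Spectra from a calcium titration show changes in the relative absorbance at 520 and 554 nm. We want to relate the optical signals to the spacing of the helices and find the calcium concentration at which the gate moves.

The dye has almost no linker and sits in a rigid crossing. Schematically, the stacked population absorbing at 520 nm follows

P(stacked) ∝ P(within reach) × P(aligned, given within reach).

Opening can lower the first factor while raising the second, so the band can grow during separation. This mechanism remains unproven, and known gate states must calibrate the band's direction.

We therefore need a signal that requires no stacking. Transfer between identical dyes occurs at rate (1/τ)(R0/d)^6, with lifetime τ, spacing d and R0 near 44 Å. Transfer depolarizes emission, so separation raises the anisotropy obtained from vertically and horizontally polarized intensities:

r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH.

Rotation also depolarizes, so we need a single-dye reference. At labeling fraction p, tetramers carry k dyes with probability C(4,k)p^k(1−p)^(4−k). Thus p = 0.1 leaves about 85% of labeled channels with one dye, while p = 0.5 gives about 73% several.

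Titrate both. If reference anisotropy stays flat and τ is constant throughout, excluding quenching, rising r at heavy labeling implies separation. Fit its sigmoid against log calcium concentration and compare the midpoint with activity.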